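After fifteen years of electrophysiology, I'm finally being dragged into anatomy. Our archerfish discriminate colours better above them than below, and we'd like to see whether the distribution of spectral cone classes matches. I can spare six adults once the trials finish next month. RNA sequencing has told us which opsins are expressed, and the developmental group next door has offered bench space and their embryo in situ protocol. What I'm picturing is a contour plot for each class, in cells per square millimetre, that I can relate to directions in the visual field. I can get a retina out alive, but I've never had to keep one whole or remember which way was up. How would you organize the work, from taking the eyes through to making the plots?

I'd use opsin in situs on one whole retina per fish to identify the classes, and take densities from its fixed, unhybridized partner, because hybridization may strip cones, lowering counts and shifting peaks. Make probes and rehearse on spare fish now, since embryo protocols need their digestion adjusted. HCR is the better choice if you want several classes in one retina.

Dark adapt for two hours, euthanize, and notch each eye dorsally before removal, recording left or right. Remove cornea, lens and vitreous, extend the notch into the retina, and fix overnight in 4% paraformaldehyde at 4°C. Ease the retina free, bleaching stubborn pigment with peroxide because peeling takes cones with it. After hybridizing one, give both relaxing cuts distinguishable from your notch and mount photoreceptors up in glycerol, with spacers. Photograph before and after processing to measure shrinkage.

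Trace the outline and count about 200 sites on a randomly started grid, beginning with 50 × 50 µm frames and sampling more finely around peaks. Aim for a coefficient of error below 0.1. Where a class matches a cone shape across all regions, use the unstained counts, scoring one cell per double cone if it occupies one member. Where classes look identical, as with regional coexpression, count the label, confirm the pattern across fish and treat densities as probable underestimates. Check that the labelled classes sum to your unstained counts, inspecting dips in brightfield.

Convert to cells per square millimetre and fit contours in R, then use Retistruct to project them into visual space. The optics invert the image, so your prediction concerns ventral retina. Plot class ratios too, since these could differ between upward and downward views independently of total density.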